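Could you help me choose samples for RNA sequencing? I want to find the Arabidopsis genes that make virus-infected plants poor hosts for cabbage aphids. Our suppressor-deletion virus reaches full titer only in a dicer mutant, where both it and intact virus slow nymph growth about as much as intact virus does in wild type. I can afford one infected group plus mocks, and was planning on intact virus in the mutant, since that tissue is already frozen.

Hold the order, because you could sequence the wrong defense. The dicer mutation may switch deterrence to toxicity without changing growth.

First, run mock, intact and deletion treatments in both genotypes. Record 12-hour electrical penetration graphs, and separately measure nymph growth after transfer to healthy wild type, always against genotype-matched mocks handled alike. Less phloem ingestion with recovery indicates deterrence. Undiminished ingestion without recovery indicates toxicity. Anything else is unresolved.

Use your frozen tissue only if its mechanism matches intact virus in wild type. The deletion treatment might match instead. If in doubt, sequence infected wild type.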